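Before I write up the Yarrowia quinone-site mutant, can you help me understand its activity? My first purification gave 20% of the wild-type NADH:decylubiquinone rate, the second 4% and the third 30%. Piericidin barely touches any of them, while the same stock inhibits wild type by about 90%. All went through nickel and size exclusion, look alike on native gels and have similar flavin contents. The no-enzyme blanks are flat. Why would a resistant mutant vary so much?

My best bet is that the mutant is largely inactive and you are measuring variable carryover of the alternative NADH dehydrogenase, NDH2. Yarrowia has it naturally, and the usual mutagenesis strains also express a matrix-facing version. It reduces decylubiquinone, is insensitive to piericidin, and can persist through both nickel and size exclusion without showing on a native gel or in total flavin. I wouldn't call the mutant resistant yet.

The quickest test is to assay all three preparations and wild type on the same day with 200 µM NADH or deamino-NADH, each with and without 1 µM piericidin. Complex I uses both substrates, whereas NDH2 barely uses deamino-NADH. If the mutant's deamino-NADH rates collapse to that of inhibited wild type, you have your answer. Look for an extra band near 60 kDa on SDS-PAGE, which mass spectrometry can confirm. Longer nickel washes, narrower pooling or ion exchange may reduce carryover, but keep using deamino-NADH, since no fixed correction works and subtracting the piericidin-insensitive rate would erase real resistance.

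The next possibility is decylubiquinone reduction at complex I's own flavin, which also escapes piericidin and won't appear in a no-enzyme blank. Your wild type's residual 10%, which may itself include NDH2, gives a rough ceiling for this, so it could explain the 4% preparation but hardly the 30% one. Keep decylubiquinone fixed at around 60 to 100 µM and take inhibited wild type with deamino-NADH as your background. Measure complex I content separately by deamino-NADH:hexaammineruthenium or deamino-NADH:APAD⁺ activity. Normalize only rates clearly above background, or low content can inflate background into apparent residual activity.

If deamino-NADH rates with piericidin remain well above that background, real resistance with variable delipidation becomes plausible, since purified Yarrowia complex I depends strongly on added lipid. Reactivate every preparation identically with asolectin or phosphatidylcholine and see whether the rates converge. Then titrate piericidin and try rotenone or DQA, because sensitivity to another quinone-site inhibitor would support real turnover there.

If it remains ambiguous, measure deamino-NADH oxidation in mitochondrial membranes, or proton pumping in proteoliposomes with ACMA and an uncoupler control. Pumping would be the strongest evidence for a working, resistant enzyme. For the paper, report the preparations individually with their absolute deamino-NADH rates with and without inhibitor, since an average of 18% from NADH would be misleading.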